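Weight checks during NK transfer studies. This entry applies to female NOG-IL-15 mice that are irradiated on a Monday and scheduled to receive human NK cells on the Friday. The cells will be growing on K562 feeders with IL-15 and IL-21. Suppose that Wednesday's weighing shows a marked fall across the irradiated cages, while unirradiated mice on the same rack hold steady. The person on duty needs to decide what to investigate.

1. Check the date against the injection schedule. Freshly stimulated NK cells cause temporary weight loss one to two days after transfer. Washing and a 2–4 day cytokine-free rest prevents that, subject to a local check because labs' results differ. On Wednesday no cells have been given, so the culture cannot be responsible.
2. Assess the mice and contact veterinary staff. Provide approved supportive care and apply the humane endpoints, because welfare cannot wait for a diagnosis.
3. Confirm access to food and water, and look for signs of illness, since husbandry problems are quick to exclude.
4. Review the irradiator's log, settings and calibration, because radiation is what separates the affected cages from the others. A dose of 0.9 Gy is workable for this strain. The 1.5 Gy tolerated by NSG-IL-15 mice may be too much.
5. Postpone transfer into affected animals, since further stress would endanger them and obscure later readings. Treat irradiation as the leading suspect, and verify the delivered dose before exposing another cohort.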